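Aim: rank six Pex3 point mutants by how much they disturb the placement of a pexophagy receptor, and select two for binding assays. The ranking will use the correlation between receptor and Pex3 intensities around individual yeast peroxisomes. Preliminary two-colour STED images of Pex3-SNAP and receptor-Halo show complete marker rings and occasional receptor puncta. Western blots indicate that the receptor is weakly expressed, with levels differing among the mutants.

We will base the ranking on new strains carrying Pex3-Halo, imaged by STED, and receptor-GFP, imaged confocally. Halo generally labels more densely than SNAP and so better defines the membrane. The existing puncta show location, but their profiles largely reflect chance detection, so mutants with less receptor could falsely rank as most disturbed. We will first check GFP signal quality in the dimmest mutant, since improvement is not guaranteed. We will then calculate Pearson's r along each Pex3 contour, report it beside receptor intensity, and interpret it at confocal resolution.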